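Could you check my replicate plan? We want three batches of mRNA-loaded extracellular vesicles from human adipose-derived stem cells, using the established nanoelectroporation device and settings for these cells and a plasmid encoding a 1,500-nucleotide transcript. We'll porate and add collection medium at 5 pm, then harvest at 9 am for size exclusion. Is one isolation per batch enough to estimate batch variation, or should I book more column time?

The number of isolations depends on whether one harvest can fairly represent a response to a brief stimulus. When an effect comes early and wears off, a collection that starts late misses it, and one that runs long waters it down. Here vesicle mRNA is highest at about 8 hours and then declines steeply, while particle release peaks at about 12. Discarding the first medium, or collecting well into the next day, would therefore give you poorer batches.

Your clock times, though, make a window of 0–16 hours with nothing discarded. That spans both peaks and is a suitable window for these cells, this device and this size of transcript. Keep the overnight harvest. Porate three independent cultures, book one isolation for each, and report the mean and spread of copies per particle.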